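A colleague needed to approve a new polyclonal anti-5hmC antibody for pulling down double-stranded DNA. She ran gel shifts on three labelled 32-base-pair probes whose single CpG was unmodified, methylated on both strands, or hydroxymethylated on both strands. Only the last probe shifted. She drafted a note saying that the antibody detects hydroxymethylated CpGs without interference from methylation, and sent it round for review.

Her note needs two more probes, because recognition of hmC can depend on the cytosine on the other strand. An antibody can bind hmC/hmC and hmC/mC yet barely bind hmC/C, even when concentrated. Her negative methylated probe cannot exclude this, since mC can help binding while being poorly bound itself. The evidence comes from just one polyclonal, so she should test hers. She should titrate it against otherwise identical hmC/mC and hmC/C duplexes, annealed with excess unlabelled strand, and compare shifted/(shifted + free). If hmC/C lags, her pull-downs will probably undercount it.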